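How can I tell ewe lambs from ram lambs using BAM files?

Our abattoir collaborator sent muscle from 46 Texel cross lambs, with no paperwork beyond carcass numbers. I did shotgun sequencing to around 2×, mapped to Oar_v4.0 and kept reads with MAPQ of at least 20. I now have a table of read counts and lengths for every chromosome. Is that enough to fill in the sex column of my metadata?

Most people would compute the X-to-autosome coverage ratio, Rx, and borrow the human thresholds of above 0.80 for females and below 0.60 for males. That will find your ram lambs and strand most of the ewe lambs. On this assembly, females sit around 0.74 and males around 0.42, possibly because the reference is incomplete. More sequencing won't move them.

Your table is enough, provided you let the lambs set the thresholds. Work out reads per base for each chromosome and divide the X figure by each autosome's. Average those 26 ratios for Rx, and take SD/√26 as the SE.

Now draw a histogram. If it has two distinct peaks, run k-means with k = 2 and treat the higher group as female. Its mean should be nearly double the other's. Draw two boundaries inside the gap, initially Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY. Anything else stays uncalled.

Those boundaries are provisional, so confirm a few lambs with a sexing PCR if you can.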